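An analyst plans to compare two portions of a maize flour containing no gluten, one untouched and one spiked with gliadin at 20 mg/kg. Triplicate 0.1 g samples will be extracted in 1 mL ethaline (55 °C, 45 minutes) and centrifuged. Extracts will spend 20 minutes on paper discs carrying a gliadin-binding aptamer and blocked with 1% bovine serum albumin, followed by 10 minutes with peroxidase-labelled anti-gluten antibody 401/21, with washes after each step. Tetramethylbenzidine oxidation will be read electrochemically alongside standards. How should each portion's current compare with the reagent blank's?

The untouched flour should give a current close to the reagent blank's, and the spiked flour a clearly larger one. Gliadin captured by the aptamer binds the labelled antibody, whose peroxidase oxidises tetramethylbenzidine. Reducing that product at the electrode gives a cathodic current whose magnitude rises with the amount captured. The spike supplies 2 µg per 0.1 g sample, or about 2 µg/mL of extract at full recovery before any dilution, which is ample for a typical enzyme-labelled sandwich assay.

Maize proteins could upset this if they generated a signal of their own. They outweigh the spike by roughly several thousand times in the flour, and they include zeins, which are prolamins like gliadin. To raise the current appreciably, however, a protein must both remain on the disc through washing and retain the labelled antibody through a second wash. Albumin blocking limits adsorption to the paper, and protein that merely sticks there carries no label. True cross-reaction would require recognition by an anti-gluten antibody, and zeins differ substantially in sequence from wheat gluten proteins, which is why maize ordinarily reads negative in gluten immunoassays. The small amount of antibody that sticks directly to the disc is also present in the reagent blank. Maize protein should therefore add little, and that little would be shared by both portions, since they come from the same flour.

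The straightforward expectation holds. The untouched triplicates should be at or very near the blank's small background current, within ordinary scatter. The spiked triplicates should be well above both in magnitude, corresponding on the standard curve to roughly 20 mg/kg gliadin, less any extraction loss.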